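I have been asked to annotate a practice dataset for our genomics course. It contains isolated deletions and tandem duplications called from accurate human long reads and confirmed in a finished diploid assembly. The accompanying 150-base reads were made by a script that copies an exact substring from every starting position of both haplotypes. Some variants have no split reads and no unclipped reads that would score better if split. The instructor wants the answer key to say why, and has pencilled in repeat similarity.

Would anything besides the sequence itself remove the evidence here? With reads from an Illumina instrument, it could. A duplication often has a distinctive junction that hardly any correctly sequenced reads cross, so I would have to measure distinctiveness and error-free junction coverage before blaming repeats.

These reads, however, are exact substrings taken from every position. Each junction is crossed by every possible 150-base read, and none carries a sequencing error. Counting clean junction reads would only tell me what the script already guarantees. The instructor's reading is the right one to work from, and an ordinary repeat annotation will do.

First, I will list the unsupported variants, keeping deletions and duplications apart, and extract the reference sequence around each.

Second, I will confirm that the support tally included reads with low mapping quality and did not discard small score gains. This is routine bookkeeping, since I do not want to describe a software cutoff as a property of the genome.

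Third, I will intersect the variants with a tandem repeat annotation and align the sequences at their two breakpoints to each other. I will record the repeat unit, the number of units gained or lost, and the length of the matching stretch. When that stretch is about as long as a read or longer, a read crossing the junction can fit the reference in one piece.

Fourth, I will view a few loci in the browser and choose a clear deletion and a clear duplication as illustrations for the class.

Finally, I will give the fraction of each variant type affected and write the key. It will say that these junctions cannot be told from the reference at this read length, and that this answer applies to the exact reads used in the exercise.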